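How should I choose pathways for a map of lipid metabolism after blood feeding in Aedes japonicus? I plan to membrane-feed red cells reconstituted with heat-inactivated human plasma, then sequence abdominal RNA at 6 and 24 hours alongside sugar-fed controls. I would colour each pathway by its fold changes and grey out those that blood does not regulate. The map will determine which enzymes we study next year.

Settle the diet before you choose pathways, because every colour on the map will depend on it. In Aedes albopictus at six hours, hundreds of genes differ at least twofold between meals made with heated and unheated human plasma, and most are higher with unheated. Whether your species, your lipid genes or the 24-hour sample will show this needs checking. If they do, you could grey out a pathway that responds to blood.

Start with untreated plasma, and give half of the batch 30 minutes at 56°C. Make each meal from 500 μL of plasma and 500 μL of a shared washed red cell preparation. Feed one cohort the two meals or sugar, and collect about four pools of five abdomens per diet at each time. Run RT-qPCR on your key lipid genes against a reference such as RP49, and estimate the difference between meals.

Confidence intervals that rule out any meaningful difference would justify the heated meal for those genes, labelled accordingly. Your map covers many more, so sequence all three groups, draw a panel for each meal, and choose next year's enzymes from both.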